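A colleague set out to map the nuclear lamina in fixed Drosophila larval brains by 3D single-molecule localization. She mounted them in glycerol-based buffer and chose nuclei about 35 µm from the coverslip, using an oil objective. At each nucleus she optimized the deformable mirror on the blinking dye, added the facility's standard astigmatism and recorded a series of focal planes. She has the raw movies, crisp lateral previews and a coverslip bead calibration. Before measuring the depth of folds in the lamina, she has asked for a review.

Optimizing the mirror was right, but the standard astigmatism needs to change. Glycerol does not quite match the oil, so spherical aberration accumulates with depth. Its uncorrected higher orders make the spots rounder, and the bead calibration then places molecules too close to each focal plane. Folds may be distorted however crisp the previews look.

She should first inspect the movies for perpendicular elongation above and below focus. If it is weak, she needs to record again, since a new calibration cannot replace sensitivity that was never captured.

For that session, she should simulate the point spread function over her range of depths, using her own aperture and refractive indices. After refocusing and subtracting only the corrected modes, she should add trial astigmatism and select the amplitude whose curve of wx − wy against z matches the beads. Deeper nuclei will need more. She should apply that amplitude after each optimization, correct drift and focal shift, and verify that the lamina coincides in overlapping planes before measuring any folds.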